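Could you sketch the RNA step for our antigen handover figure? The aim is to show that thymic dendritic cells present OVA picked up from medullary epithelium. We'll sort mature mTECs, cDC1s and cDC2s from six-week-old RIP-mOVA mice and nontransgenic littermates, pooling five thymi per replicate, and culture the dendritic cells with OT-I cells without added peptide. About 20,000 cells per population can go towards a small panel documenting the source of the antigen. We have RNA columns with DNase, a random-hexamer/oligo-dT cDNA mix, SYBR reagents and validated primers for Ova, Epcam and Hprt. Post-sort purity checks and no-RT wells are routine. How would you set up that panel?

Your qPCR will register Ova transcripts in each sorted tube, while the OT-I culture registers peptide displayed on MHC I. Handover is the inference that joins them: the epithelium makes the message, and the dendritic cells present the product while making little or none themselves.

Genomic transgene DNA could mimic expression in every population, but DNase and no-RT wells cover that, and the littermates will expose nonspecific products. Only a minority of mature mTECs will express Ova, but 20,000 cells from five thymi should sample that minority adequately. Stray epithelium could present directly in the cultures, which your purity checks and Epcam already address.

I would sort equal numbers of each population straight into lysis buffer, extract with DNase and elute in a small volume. Before committing that RNA to the cDNA mix, though, would you be able to interpret Ova in a pure dendritic cell sample? Your plan gives no reason to expect it, but limited experimental evidence from RIP-mOVA suggests that it can happen. Ordinary qPCR in this line can find Ova across thymic antigen-presenting subsets without epithelial carryover. Antisense transcripts may be responsible, but real dendritic cell expression remains possible. Once random hexamers have copied both strands, the PCR cannot tell you which was present.

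Build the panel around strand-specific reverse transcription instead. Give a quarter of each eluate only the reverse Ova primer, which copies sense message, and another quarter only the forward primer, which copies antisense. Incubate a third quarter with enzyme but no primer to measure self-priming. Split the remainder between your usual mix, for Epcam, Hprt and total Ova, and the no-RT wells.

Run one pool first to see what the dendritic cells contain and confirm a clear sense signal in mTECs. The legend can support handover only if the presenting dendritic cells lack sense Ova above background.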